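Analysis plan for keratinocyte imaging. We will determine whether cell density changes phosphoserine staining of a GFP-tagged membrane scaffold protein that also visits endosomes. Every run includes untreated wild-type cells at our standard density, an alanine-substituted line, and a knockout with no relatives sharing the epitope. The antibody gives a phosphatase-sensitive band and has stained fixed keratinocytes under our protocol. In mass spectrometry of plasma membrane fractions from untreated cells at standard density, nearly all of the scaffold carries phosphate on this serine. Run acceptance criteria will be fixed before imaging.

The usual approach takes untreated wild type as the positive control, and its weakness is the assumption that abundant protein means abundant phosphorylated protein. That assumption fails when the modified form is a transient pool elsewhere in the cell. In such cases, the bright membrane can remain unstained, and a trapping treatment or an antibody-recognized aspartate mimic may be needed to demonstrate detection.

Here, the plasma membrane pool itself is almost fully phosphorylated in the control condition. We therefore expect antibody staining to follow GFP at the membrane and will use the conventional controls, without adding a trapping treatment or mimic.

A run will pass if standard-density wild type shows membrane staining that overlaps GFP while the alanine and knockout cells remain near background. Cutoffs will be set from these controls across independent runs. Blank membranes in the wild-type control will count as a failed run, as will comparable staining in the negatives. For accepted runs, we will compare background-subtracted membrane antibody intensity, divided by GFP intensity, across densities, using independent cultures as replicates.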